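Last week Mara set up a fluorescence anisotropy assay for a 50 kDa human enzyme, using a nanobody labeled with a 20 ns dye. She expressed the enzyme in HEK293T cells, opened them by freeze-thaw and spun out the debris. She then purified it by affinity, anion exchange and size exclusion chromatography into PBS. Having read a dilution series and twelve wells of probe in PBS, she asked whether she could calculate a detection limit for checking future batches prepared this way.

Fit the standards below saturation and calculate the limit as 3.3σ/slope, where σ is the standard deviation of the twelve blanks. Mara's plan is sound. Extra preparation is needed when the probe is read in crude freeze-thaw lysate, where soluble DNA and RNA survive spinning and can raise anisotropy by slowing the free probe. Such samples need nuclease digestion first. Her enzyme, however, has passed through three columns that leave the bulk nucleic acids behind. Digestion would add nothing useful, and probe in PBS is the right blank.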